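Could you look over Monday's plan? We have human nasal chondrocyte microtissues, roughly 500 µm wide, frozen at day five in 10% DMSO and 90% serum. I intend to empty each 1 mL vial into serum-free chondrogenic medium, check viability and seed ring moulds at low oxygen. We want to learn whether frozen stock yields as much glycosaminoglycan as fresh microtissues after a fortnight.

Wash out the DMSO in high serum, and only then reduce the serum gradually. Thaw at 37 °C and rinse each vial's contents in 10 mL of DMSO-free, 90% serum medium. Give five-minute soaks in 50% and 10% serum, then wash into chondrogenic medium, keeping everything warm.

Your planned shortcut can kill the outer cells, presumably by oncotic shock as protein vanishes. Viability may look fine, yet the rings can retain weakly staining, glycosaminoglycan-poor seams. This rests on limited evidence, so keep one directly diluted group and compare its joints on day fourteen.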